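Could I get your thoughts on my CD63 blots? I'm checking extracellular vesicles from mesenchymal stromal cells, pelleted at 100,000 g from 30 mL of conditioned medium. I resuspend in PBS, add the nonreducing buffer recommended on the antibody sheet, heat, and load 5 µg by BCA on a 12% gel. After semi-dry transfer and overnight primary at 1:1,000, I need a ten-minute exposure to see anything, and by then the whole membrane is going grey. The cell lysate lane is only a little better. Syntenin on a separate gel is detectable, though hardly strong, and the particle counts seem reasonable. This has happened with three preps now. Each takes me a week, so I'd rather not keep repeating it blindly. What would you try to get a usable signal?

My best bet is that you're loading much less vesicle protein than the BCA suggests, with weak detection making matters worse. A single 100,000 g pellet carries plenty of medium protein, especially with serum or platelet lysate, and particle counts include aggregates and lipoproteins. That would explain the modest syntenin. But your lysate is weak too, so fix the blot on lysate before spending another prep.

Run replicate lanes of 10 and 30 µg, still nonreducing, comparing your usual heating with 70°C for 10 minutes and room temperature for 20. Stain the membrane with Ponceau and the transferred gel with Coomassie. If much protein remains in the gel, try wet transfer to PVDF at 100 V for an hour, kept cold. Keep the full height of each lane, since CD63 spreads over roughly 30 to 60 kDa.

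Use those strips to compare primary at 1:250 and 1:1,000. Block in 5% milk in TBST, use fresh secondary at about 1:10,000, wash four times for 10 minutes, and develop with fresh, high-sensitivity ECL. The grey may simply reflect the long exposure, but if a strip without primary darkens quickly, dilute the secondary further. If well-transferred lysate stays faint, change antibody. H5C6 and TS63 are established clones for nonreduced human CD63, but check that yours suits your species.

Once lysate works, resuspend the whole pellet in 30 to 40 µL and load half, or dissolve it directly in 1× nonreducing sample buffer if it's only for blotting. Mark the tube before spinning, as the pellet is easily missed. A heavy Ponceau band near 66 kDa suggests albumin is inflating the BCA. In that case, rinse the cells, collect in serum-free medium for 24 to 48 hours if tolerated, and consider a PBS wash spin, accepting some loss.

If both markers remain faint, pool 100 to 150 mL of medium. If only CD63 does, CD81 is a good alternative alongside syntenin.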